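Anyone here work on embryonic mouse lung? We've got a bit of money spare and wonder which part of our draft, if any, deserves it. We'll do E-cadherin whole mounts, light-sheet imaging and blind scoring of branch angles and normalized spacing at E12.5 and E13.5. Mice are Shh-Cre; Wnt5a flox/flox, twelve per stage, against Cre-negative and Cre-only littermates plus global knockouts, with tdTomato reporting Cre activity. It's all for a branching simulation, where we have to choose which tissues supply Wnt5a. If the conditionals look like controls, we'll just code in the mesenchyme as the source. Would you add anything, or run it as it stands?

Shh-Cre acts in the lung endoderm early enough for your stages, so the conditional is a reasonable test of whether branching needs epithelial Wnt5a. Cre-only littermates cover the loss of one Shh copy, the global knockouts show whether your measurements can detect Wnt5a loss at all, and blind scoring of twelve embryos per stage should pick up a substantial effect. I would not put the money into more imaging or larger groups.

The difficulty is the step from a normal conditional to a mesenchyme-only source. If the global knockouts are abnormal and the conditionals are not, you have evidence that Wnt5a from outside the epithelium is sufficient. You have not shown that the epithelium supplies none. Wnt5a is secreted, and both compartments could make it, with either providing enough to sustain branching. That would give exactly the same result, yet a simulation with production in the epithelial tips could have quite a different ligand field from one with production only around them. You might fit the branch pattern with the wrong geometry.

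The reporter does not close this gap, because tdTomato records recombination at its own locus and says nothing about where Wnt5a is expressed or whether it was removed. A mesenchymal Cre cross would test redundancy directly, but it would take months of breeding, and your immediate choice concerns where the ligand is made. That can be examined more cheaply in embryos you are already collecting.

I would spend the money on Wnt5a in situ hybridization in a few control and conditional lungs at both stages, using a probe for the floxed sequence and global knockouts as the negative. If control signal is essentially confined to mesenchyme, code that source as planned. If the epithelium also expresses it, include both sources even when the conditionals look normal, and require the model to tolerate removal of the epithelial one. If epithelial signal persists in the conditionals, keep both sources but drop that requirement, since the deletion was incomplete.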